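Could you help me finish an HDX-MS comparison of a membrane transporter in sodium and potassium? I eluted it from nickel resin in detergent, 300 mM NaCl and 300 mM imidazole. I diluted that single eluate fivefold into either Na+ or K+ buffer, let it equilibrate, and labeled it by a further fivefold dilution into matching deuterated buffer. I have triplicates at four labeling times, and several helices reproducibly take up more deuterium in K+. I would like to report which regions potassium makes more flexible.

First find out whether those increases survive without imidazole. Both samples contain the same amount, but it cancels only if both protein states respond to it equally. In the serotonin transporter, imidazole can raise uptake in K+ while doing little in Na+, including in transmembrane segments 10 and 12 and the C-terminal helix. Such an effect looks like potassium-induced flexibility and recurs in every replicate.

1. Divide the eluate concentrations by the cumulative dilution. You had 60 mM imidazole during equilibration and 12 mM during labeling. Your K+ samples also contained those concentrations of sodium.
2. Dialyze fresh protein thoroughly into each target buffer, or use size exclusion. Hold detergent and lipids constant, and confirm that the protein still binds ligand.
3. Prepare four conditions from this material: Na+ and K+, each with and without imidazole. Add it back at 60 mM for equilibration and 12 mM for labeling, at matched pH. This step matters most, because a control in Na+ alone could look perfectly clean.
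4. For every peptide and time, calculate the uptake difference ΔD = D(K+) − D(Na+). The bias is ΔD with imidazole minus ΔD without it.
5. For independent samples, calculate the standard error of the bias as √Σ(s²/n) over the four conditions, where s is the standard deviation of n replicates. Judge the bias against that error, preferably at consecutive times. Two-state thresholds of about 0.3–0.5 deuterons are only a rough guide.
6. Credit the ion swap only with what persists without imidazole. A difference that disappears on removal and returns on add-back depends on imidazole. One region can contain both effects.

The evidence for this behavior is limited to one protein in detergent and gives no safe concentration, so your own controls must decide. Until then, report the uptake changes and residual concentrations, and leave the cause open.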